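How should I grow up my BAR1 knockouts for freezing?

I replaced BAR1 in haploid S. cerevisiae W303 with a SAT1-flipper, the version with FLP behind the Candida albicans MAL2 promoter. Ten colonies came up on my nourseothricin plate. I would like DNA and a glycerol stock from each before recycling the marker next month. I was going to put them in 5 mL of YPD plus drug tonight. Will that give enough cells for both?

S. cerevisiae carrying this cassette grows on nourseothricin agar but does poorly in nourseothricin broth. Your tubes could leave you short of cells, or persuade you to discard good knockouts, so do the whole expansion on plates.

Leaving out the drug has its own cost. That promoter leaks in this yeast, even on glucose, so cells that have flipped out the marker can build up. The same excision may explain the broth problem, but that is untested.

1. Restreak your ten candidates and their parent on YPD agar with 10 or 75 µg/mL nourseothricin. Use a dose that blocks the parent and lets the candidates thrive. The 100 µg/mL used for natMX may not suit.
2. Allow two to three days at 28–30 °C.
3. Spread one colony of each over a square about 2 cm on a side on a new drug plate, and give it one to two days.
4. Scrape some cells into water for DNA extraction and some into 15% glycerol for −80 °C. Make extra squares if needed, and revive the stocks on drug plates.
5. Amplify both junctions. A mixed population passes that test too, so also use flanking primers to look for the shorter, excised allele.
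6. Plate equal volumes of a diluted suspension with and without drug. Retention is roughly the selective colony count divided by the plain YPD count.

If something demands liquid, keep the culture brief and drug-free, and assume it may be mixed.

Next month, grow the cells overnight at 28 °C in YP-maltose without drug, then plate on YP-maltose for three days. Streak colonies on YPD with and without 10 µg/mL nourseothricin, and verify the sensitive ones by PCR.

The broth effect is only a qualitative observation in W303, and the patch timings are suggestions, so go by how your plates look.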